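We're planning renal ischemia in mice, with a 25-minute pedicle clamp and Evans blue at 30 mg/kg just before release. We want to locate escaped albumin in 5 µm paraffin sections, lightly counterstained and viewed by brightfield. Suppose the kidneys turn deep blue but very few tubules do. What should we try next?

You would be asking a sliver of processed tissue to show what you saw through millimetres of fresh organ. Pigment can drop out of sight between the two, possibly from thinness, possibly from leaching.

In rat kidney, escaped Evans blue can be invisible in sections while blood in vessels remains blue. I suspect the same in your mice, though both species and clamp differ. If so, your count would make a widespread leak look rare. More dye or less counterstain is unpromising, since the rat problem persists at 50 mg/kg and in unstained sections.

Recut the same blocks and immunostain for albumin, starting near 1:1000 with an antibody that recognises the mouse protein. Titrate on nonischemic kidney, quench endogenous peroxidase, and include an injured section without primary. Brown lumens where the adjacent unstained section is colourless would confirm the suspicion. Then map leak by antibody, reserving the blue for gross leak and blood entry.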